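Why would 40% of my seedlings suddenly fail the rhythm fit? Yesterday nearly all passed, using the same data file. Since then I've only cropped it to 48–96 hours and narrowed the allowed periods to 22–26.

The crop is my best bet, with the narrower period range making it worse. Between 48 and 96 hours you have only two cycles, which is barely enough to estimate a period, and you may have removed the strongest peaks if the rhythms damp. The estimates then scatter more widely, so even good 24-hour seedlings can fall outside 22–26 and be rejected.

The range could also be responsible by itself if some seedlings really run long or short. Look up yesterday's periods for the ones that now fail. If they were near or beyond your new limits, or mostly belong to one genotype or treatment, you are filtering out real biology.

Two refits will separate these causes. Run the full trace with 22–26, then the cropped trace with yesterday's limits, keeping the detrending settings the same. Whichever brings back the failures is the culprit, and if both pass, it is the combination.

For the final analysis, I'd drop only the first 24 hours, keep at least three cycles and preferably four, and allow about 18–34 hours. Judge rhythmicity by fit quality, such as a relative amplitude error below 0.6 in FFT-NLLS, and look at a few rejected traces by eye. If you cropped to avoid an early artefact, extend the window past 96 hours if you can, or treat the periods as approximate.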